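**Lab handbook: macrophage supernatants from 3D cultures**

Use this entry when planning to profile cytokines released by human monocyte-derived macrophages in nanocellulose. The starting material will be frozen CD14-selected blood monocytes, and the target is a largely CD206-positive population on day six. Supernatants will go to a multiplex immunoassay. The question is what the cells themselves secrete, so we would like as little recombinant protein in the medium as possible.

The usual approach treats the gel as packing and adds M-CSF and IL-4, which then sit in the supernatant. Phosphorylated nanocellulose induces comparable CD206 without them.

1. **Select phosphorylated birch gel.** This choice matters most. About four in five cells become positive, whereas unmodified gel gives about one in five. Carboxylated and sulfated gels appear weaker than phosphorylated gel, probably because of their surface groups.
2. **Check the stock.** Use autoclaved 0.5% (w/v) gel with about 0.84 mmol/g phosphate and a storage modulus of 0.1–0.2 kPa. This formulation works, though it may not be the optimum.
3. **Embed with little dilution.** Add one part 10× PBS to 19 parts gel. Add one part concentrated cells to 20 parts of the mixture, reaching 2 million cells per mL.
4. **Plate and feed.** Dispense 40–50 µL per well of a 96-well plate. Bring to 200 µL with serum-free MammoCult containing 4 µg/mL heparin, since the effect is known to hold in this medium. Add 100 µL on day three.
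5. **Include both plastic controls for each new preparation.** Impurities or solids content might contribute to induction. For about three donors, seed 100,000 cells per well untreated, and again with 50 ng/mL M-CSF from the start and 20 ng/mL IL-4 on day three.
6. **Collect supernatants first on day six.** Then digest each gel in 100 µL of 5 mg/mL cellulase for one hour at 37 °C. Measure live yield and CD206 by flow cytometry, comparing within donors because signals vary widely.
7. **Report the cells as M2-like.** Expect two to three times the IL-1β of unstimulated plastic cultures. Whether phosphate or 3D growth causes this is unresolved. A conventional M2a profile still requires cytokine treatment.

Run the multiplex assay if live yield is sufficient and CD206 clearly exceeds untreated plastic and approaches the cytokine control. Otherwise, try another lot or return to cytokines.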